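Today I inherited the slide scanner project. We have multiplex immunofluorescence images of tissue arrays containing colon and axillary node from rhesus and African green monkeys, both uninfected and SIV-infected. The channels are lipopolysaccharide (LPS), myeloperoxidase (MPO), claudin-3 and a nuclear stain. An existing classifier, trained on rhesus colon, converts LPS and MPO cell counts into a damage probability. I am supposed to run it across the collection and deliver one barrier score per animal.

The training set contains only rhesus, where healthy colon has virtually no MPO-positive cells. Healthy green monkeys have more MPO and LPS in the lamina propria, reaching the levels of some chronically infected rhesus, with unbroken epithelium and almost no LPS in peripheral nodes. The classifier could confidently call them damaged. Counting fluorescent cells cannot distinguish retained material from leakage any better than measuring brown stain can.

I will export the raw counts and express them as changes from uninfected animals of the same species, relative to the spread between animals. The green monkey baseline is thinly documented, so I need our own controls, matched for staining batch.

Next I will calculate 100 × damaged length / total length from claudin-3. The cores are small, so I will request whole sections and trace three or four stitched stretches each. I will also read nodal LPS, add an E. coli stain and ask about plasma markers. I will report failure where a rise above baseline comes with breaks and distant spread.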